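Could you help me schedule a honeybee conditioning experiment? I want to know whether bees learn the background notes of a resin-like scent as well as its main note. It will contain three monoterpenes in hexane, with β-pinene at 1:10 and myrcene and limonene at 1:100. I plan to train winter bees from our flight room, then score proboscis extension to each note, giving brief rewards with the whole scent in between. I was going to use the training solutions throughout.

With this scent, unequal learning shows in early tests at 1:1000, where only the main note equals the blend, and vanishes in later tests at training dilutions. Perhaps a concentrated note elicits extension despite being poorly learnt, or perhaps your interleaved rewards allow the background notes to catch up, with neither account the front-runner.

First, establish with spare winter bees that all three notes can be learnt and distinguished at 1:1000.

Next, train about 30 bees on your scent. Add similar groups with myrcene leading, limonene leading and equal proportions, to separate a note's share from its identity.

Most importantly, present every note unrewarded at 1:1000 before proceeding to 1:100 and 1:10. Keep the intervening rewards to 0.5–1 second.

Finally, retain bees that answer the whole scent every time, and compare each note with it using McNemar tests at 0.05 divided by the number of comparisons. Conclude that the background notes were learnt less well if they lag behind both the scent and the main note at 1:1000.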